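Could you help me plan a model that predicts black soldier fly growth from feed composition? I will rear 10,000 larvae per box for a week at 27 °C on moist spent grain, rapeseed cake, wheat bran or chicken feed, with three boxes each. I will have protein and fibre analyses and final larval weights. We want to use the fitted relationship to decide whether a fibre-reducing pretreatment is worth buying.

Your fibre coefficient could absorb a temperature effect. At this scale, spent grain and rapeseed cake heat early and chicken feed warms late. Cores can be over 20 °C apart around day three, yet similar at harvest.

Record core, edge and room temperatures daily from day zero, weigh a larval sample, and note where larvae gather. If diets differ in temperature more than replicate boxes do, describe your model as predicting the combined effect of feeds and the conditions they create. Do not read its slope as fibre's nutritional cost.

Next, try each diet with and without cooling, holding ration, moisture and density constant. Confirm that the cooled curves match, and count survivors. Improvement beyond box-to-box scatter implicates overheating, while continued poor growth means heat alone does not explain it.

Is that sure to separate the causes? No. The approach is unproven, and cooling may change microbial breakdown and pH. Whether heat stunts larvae on spent grain is itself unsettled, since fibre could both trap heat and resist digestion. Base the purchase on harvests from treated and untreated feed under production conditions.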